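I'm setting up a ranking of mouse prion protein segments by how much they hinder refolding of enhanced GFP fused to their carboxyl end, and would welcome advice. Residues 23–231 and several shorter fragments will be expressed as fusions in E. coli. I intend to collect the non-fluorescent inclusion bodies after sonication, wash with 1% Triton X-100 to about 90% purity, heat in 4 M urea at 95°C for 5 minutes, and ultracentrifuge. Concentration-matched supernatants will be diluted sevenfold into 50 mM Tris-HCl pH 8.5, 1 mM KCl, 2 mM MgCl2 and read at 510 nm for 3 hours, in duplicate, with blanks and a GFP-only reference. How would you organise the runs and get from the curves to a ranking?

GFP from non-fluorescent inclusion bodies has mostly never formed its chromophore, so your curves will combine folding with slower maturation. Could maturation obscure the ranking? Every fusion carries the same GFP, and maturation takes roughly tens of minutes to an hour, so three hours should reveal differences in how much protein folds successfully. Late signal is therefore a better measure than initial slope. Prepare the GFP-only reference from non-fluorescent inclusion bodies too, since previously fluorescent GFP skips that step.

Match samples by molarity after ultracentrifugation, checking full-length protein on a gel, because equal masses would give shorter fusions more GFP. Run every construct, the reference and a blank containing the final 0.57 M urea together, with shuffled positions, constant temperature and the same delay after heating. Excite near 488 nm, and repeat with about three independent preparations.

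Subtract the blank, average the duplicates over the last 15 minutes, and divide by that run's reference. Rank by mean relative yield, with the lowest indicating the strongest hindrance, and tie segments whose differences fall within the variation between preparations.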